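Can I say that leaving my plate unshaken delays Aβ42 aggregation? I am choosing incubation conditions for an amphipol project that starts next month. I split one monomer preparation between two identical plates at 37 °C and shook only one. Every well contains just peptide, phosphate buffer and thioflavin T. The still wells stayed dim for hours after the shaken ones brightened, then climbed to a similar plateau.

Go ahead and report the delay from your fluorescence curves. Subtract the dye blank, find when each well reaches half its total rise, and compare those times, repeating with fresh peptide preparations.

Dim wells can mislead when they contain an additive, such as amphipol, that might coat fibrils and keep the dye off them. A claim of inhibition then needs electron microscopy. Your plates hold the same peptide, buffer and dye with nothing else added, so that concern does not apply. Slower aggregation without shaking is the right reading.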